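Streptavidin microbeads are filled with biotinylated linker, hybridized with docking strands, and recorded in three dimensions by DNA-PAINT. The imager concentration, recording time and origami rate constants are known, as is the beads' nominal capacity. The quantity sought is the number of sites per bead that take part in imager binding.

Only accessible sites generate binding events. At low occupancy, each generates k_on × c × t on average, for concentration c and duration t. Summing over N sites gives E ≈ N × k_on × c × t.

Therefore, count events E across the whole bead, simulate binding and release for trial values of N, and select the value that reproduces E. The answer is conditional on the origami on-rate.

Capacity cannot replace this measurement, because a 1 μm bead may show only hundreds of sites, a thousandfold below nominal. Evidence is limited to one product, so count each preparation.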